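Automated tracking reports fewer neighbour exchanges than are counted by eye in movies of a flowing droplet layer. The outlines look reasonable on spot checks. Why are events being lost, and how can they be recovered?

Most likely the events are lost in the detection logic. During an exchange, four droplets often spend several frames with an ambiguous contact, so code that requires one contact to vanish and another to appear in consecutive frames misses it. Pair losses and gains within the same four droplets over a window about twice the typical exchange duration, and require the new contact to last about three frames. Expanding the labelled outlines until they meet also makes neighbours less ambiguous.

The next suspect is broken tracks, because droplets move fastest while rearranging and can change identity despite perfect outlines. Subtract the local flow before linking, match on area as well as position, and bridge gaps of one or two frames. If the remaining motion exceeds about a third of a diameter per frame, film faster. Brief merging of two outlines can also escape spot checks, so flag sudden area jumps and reseed those frames from the previous one.

To tell these apart, replay 20 missed events with identities and contacts overlaid. Stable identities implicate the detector, changing ones the linking, and fused outlines the segmentation. Check too that both counts exclude the same image border. If clustered exchanges still defeat the pairing, count persistent lost contacts instead, and validate on a fresh hand-counted clip, scoring false events as well as misses.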